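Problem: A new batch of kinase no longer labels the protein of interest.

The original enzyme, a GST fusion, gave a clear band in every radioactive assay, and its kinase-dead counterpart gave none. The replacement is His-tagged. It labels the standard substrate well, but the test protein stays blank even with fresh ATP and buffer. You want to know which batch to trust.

The original band may depend on GST, since fusion preparations can phosphorylate proteins that the kinase alone does not. Positive and kinase-dead controls look normal either way.

Cleave half of the original batch, remove the tag and protease, and mock-treat the rest. Run both on both substrates at equal molarity, time and exposure, within the linear range. Subtract background and divide test signal by standard signal. An unchanged ratio supports intrinsic activity. If only the test band vanishes, attribute it to the tagged preparation. If both vanish, suspect damaged enzyme.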